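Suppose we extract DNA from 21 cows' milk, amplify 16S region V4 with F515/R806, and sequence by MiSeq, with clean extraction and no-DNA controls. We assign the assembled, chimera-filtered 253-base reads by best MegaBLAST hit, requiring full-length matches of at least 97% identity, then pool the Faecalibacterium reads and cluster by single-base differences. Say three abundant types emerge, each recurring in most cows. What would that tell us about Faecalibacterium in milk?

We should first ask whether 253 bases can separate Faecalibacterium from other Ruminococcaceae. A 97% match over the full read allows at most seven differences. For a relative to be misnamed, its V4 sequence would have to fall within that limit and also match a Faecalibacterium reference better than any reference from its own genus. Neighbouring genera such as Subdoligranulum and Ruminococcus generally differ by well over seven bases here and have their own references, so their reads will be assigned there. The region is adequate for naming this genus.

The clean controls argue against reagent contamination, and chimeras have been filtered out. Random sequencing errors produce rare satellites around a true sequence, so they would not explain three abundant types recurring across animals. We describe these as sequence types because one genome can carry slightly different 16S copies, and different strains can share a V4 sequence.

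We would conclude that the milk contains genuine Faecalibacterium DNA, comprising three main V4 variants that are each shared by most of these cows.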